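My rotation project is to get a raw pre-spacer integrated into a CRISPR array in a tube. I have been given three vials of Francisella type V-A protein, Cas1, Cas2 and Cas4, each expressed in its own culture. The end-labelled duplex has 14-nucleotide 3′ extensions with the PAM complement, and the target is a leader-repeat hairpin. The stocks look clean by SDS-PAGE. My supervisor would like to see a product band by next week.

Those extensions have to be shortened before integration. My instinct is to assemble all the proteins first, but Cas1 purified separately can switch this Cas4 off, and I would probably see no product. Cas4 needs time alone with the DNA.

I'll use 20 mM HEPES at pH 7.5, 25 mM KCl, 10 mM MgCl₂, 10% DMSO, 0.01% Tween 20 and 1 mM DTT, since Cas4 needs reductant. My starting point is 10 nM duplex with 5 µM Cas4 for 30 minutes at 18 °C. Nanomolar enzyme is unlikely to suffice, while overdigestion destroys the substrate, so I'll vary dose and time to find persistent shortened DNA.

Afterwards I'll add 1 µM Cas1, 5–10 µM Cas2 and 150 nM hairpin, allow 30 minutes at 30 °C, stop with EDTA and proteinase K, and run denaturing PAGE.

The evidence for this order is only qualitative, so simultaneous and no-Cas4 lanes go alongside. A pre-trimmed duplex without Cas4 will check the integrase. Any claim of correct PAM removal must wait for junction sequencing.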